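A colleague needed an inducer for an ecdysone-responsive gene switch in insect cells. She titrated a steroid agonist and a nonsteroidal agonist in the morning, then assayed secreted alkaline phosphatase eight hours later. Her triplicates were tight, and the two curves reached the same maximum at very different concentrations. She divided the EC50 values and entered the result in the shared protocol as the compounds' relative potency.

The entry should say that it applies at eight hours and could be very different at other times. Phosphatase accumulates, so a slower inducer may look much stronger by the next day while a faster one barely changes. Tight triplicates cannot expose this. She should repeat the full titrations with early and late sampling, testing across independent runs whether the log EC50 ratio moves. She should also compare onset, using early reporter transcripts at each inducer's EC80 from a stated time. If the ratio moves, the protocol must list it by time.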